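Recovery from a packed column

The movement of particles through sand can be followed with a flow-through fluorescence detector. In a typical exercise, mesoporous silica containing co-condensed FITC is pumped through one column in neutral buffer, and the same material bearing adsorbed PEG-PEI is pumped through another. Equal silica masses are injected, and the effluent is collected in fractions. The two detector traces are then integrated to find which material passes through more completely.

Peak areas alone cannot rank recovery, because PEG-PEI can dim these particles roughly 5- to 20-fold despite their positive charge. That range is tentative, so compare both feeds at equal silica concentration with the column bypassed. To measure recovery, prepare standards from each feed in running buffer. Rock fractions, standards and blanks overnight in 1 M NaOH to dissolve the silica, then read at 490 nm excitation and 520 nm emission. Calculate (signal − blank)/slope using the corresponding feed's curve, multiply by fraction volume, sum, and divide by injected mass. Any leaked dye also counts towards this total.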